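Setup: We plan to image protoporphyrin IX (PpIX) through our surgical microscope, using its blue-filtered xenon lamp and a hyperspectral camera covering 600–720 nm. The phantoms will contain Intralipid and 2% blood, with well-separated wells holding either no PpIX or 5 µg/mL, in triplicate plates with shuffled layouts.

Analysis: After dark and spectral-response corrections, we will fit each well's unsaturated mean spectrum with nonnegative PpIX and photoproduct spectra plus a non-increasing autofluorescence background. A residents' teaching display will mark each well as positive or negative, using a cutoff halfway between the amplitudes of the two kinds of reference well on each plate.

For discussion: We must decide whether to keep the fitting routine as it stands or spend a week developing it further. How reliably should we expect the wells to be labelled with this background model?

At 5 µg/mL, PpIX should give a strong, narrow peak near 635 nm, and we only need to tell that from no PpIX at all. The background model matters if its errors approach half that difference.

The model is certainly imperfect. Haemoglobin absorption falls steeply above 600 nm, so the background in a blank well can rise across the first part of our window. A non-increasing curve cannot follow that, and the fit may assign some of the remainder to PpIX. But every well has the same blood and Intralipid, so the reference blanks should acquire much the same false amplitude, and the midpoint cutoff will allow for it. Any lamp light leaking through the filter should be handled similarly.

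The more serious possibility is that the PpIX we add stops fluorescing as expected. It aggregates in water and can stick to plastic, although the lipid droplets and blood proteins should keep a useful share dispersed. Binding may shift its peak slightly, but that would affect the positive references too. It will not turn into haem to any useful extent, since mature red cells lack the mitochondria needed to insert iron. Under blue light some will bleach and some will become photoproducts emitting around 670 nm. We already fit those, and a positive well would have to lose about half its signal relative to the references to be mislabelled, which seems unlikely when they share a plate and a brief exposure.

Blood will also absorb much of the excitation, but again it does so in test and reference wells alike. Separating the wells limits stray fluorescence reaching the blanks, shuffling keeps uneven illumination from consistently favouring one group, and using unsaturated spectra protects the peak shape.

We can therefore be quite confident that essentially all the wells will be labelled correctly. A better background would matter for measuring concentrations or detecting faint fluorescence in variable tissue, but this display asks for neither. We should keep the routine as it stands and go ahead.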